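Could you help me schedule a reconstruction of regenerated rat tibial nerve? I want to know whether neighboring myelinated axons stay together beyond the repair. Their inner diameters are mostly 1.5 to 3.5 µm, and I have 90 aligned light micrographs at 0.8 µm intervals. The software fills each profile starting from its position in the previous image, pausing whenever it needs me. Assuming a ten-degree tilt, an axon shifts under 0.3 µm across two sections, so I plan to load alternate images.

Load all 90 images and propagate through each one. Your calculation assumes straight, regular tubes, but real axons wander, change shape and sit slightly out of register. With interiors under about 4 µm, the seed then misses easily. Halving the steps more than doubles the failures per step, so expect roughly a third more corrections in total. That estimate may differ for your nerve and software. For your schedule, trace a representative set over a short stretch at 0.8 µm, measure stops per axon per image, and multiply by your axon and image counts.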